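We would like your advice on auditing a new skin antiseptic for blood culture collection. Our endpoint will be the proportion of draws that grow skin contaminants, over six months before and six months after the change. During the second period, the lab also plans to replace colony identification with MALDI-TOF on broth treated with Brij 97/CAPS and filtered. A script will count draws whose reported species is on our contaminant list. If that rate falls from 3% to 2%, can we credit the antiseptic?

Each name in your dataset will exist only if the preparation delivers enough bacterial protein for a match, and that depends on the species. Brij 97/CAPS lysis with filtration identifies most organisms in blood cultures, but it misses *Cutibacterium acnes*, even with formic acid. Colony identification does name it.

Your first period would therefore count *C. acnes*, while your second would turn it into blanks that the script ignores. The contamination rate would fall even if the antiseptic did nothing. Here is how to make the periods comparable.

1. Keep subculturing untreated broth from every positive bottle, starting when the direct preparation starts. Include anaerobic plates and use the same incubation times in both periods. This step matters most.
2. Store a failed direct reading as unresolved, so that the script cannot mistake it for an uncontaminated draw.
3. Identify those bottles from colonies with the same instrument and database. This resolves most of them within another 18–48 hours, though *C. acnes* may need longer.
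4. Apply the same rule to all organisms. *Neisseria meningitidis* is also often missed by this preparation in seeded bottles, so a blank must never be counted automatically as skin flora. Handle suspected meningococci in a biosafety cabinet.
5. Before the switch, compare direct and colony results for both species in a few seeded bottles containing blood, because results differ between labs. Expect correct colony names with direct failures, and designate colonies as the source for any species that behaves that way.
6. For each period, divide the number of contaminated draws by all draws, using the final names from either route and one fixed definition of contamination. Report any still-unresolved draws separately.

Have the script run only after the anaerobic plates have been read and their identifications entered, and judge the antiseptic on those completed rates.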